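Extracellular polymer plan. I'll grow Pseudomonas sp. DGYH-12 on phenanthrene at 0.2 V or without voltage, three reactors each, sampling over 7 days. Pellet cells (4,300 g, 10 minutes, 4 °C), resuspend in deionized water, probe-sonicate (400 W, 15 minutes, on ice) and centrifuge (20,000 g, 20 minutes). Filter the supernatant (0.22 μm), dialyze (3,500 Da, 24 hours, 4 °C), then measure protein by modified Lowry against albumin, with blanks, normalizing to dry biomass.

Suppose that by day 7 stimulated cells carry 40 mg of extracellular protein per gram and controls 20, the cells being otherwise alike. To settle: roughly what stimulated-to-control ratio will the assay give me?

Lowry measures protein regardless of where it came from, so this extraction only reports extracellular protein if the cells stay intact. Deionized water and a 20,000 g spin are minor concerns, since the cell wall lets most Pseudomonas cells withstand both. The damaging step is probe sonication at 400 W for 15 minutes, which is the kind of treatment used to make bacterial lysates. Ice limits heating but doesn't stop cavitation from breaking cells. The released soluble protein will stay in the supernatant, pass the filter and be retained by the dialysis membrane.

Bacteria are roughly half protein by dry weight, or about 500 mg/g, which dwarfs the 20–40 mg/g outside them. If sonication releases roughly 100–300 mg/g from both groups, the comparison becomes 140 against 120 at the low end and 340 against 320 at the high end. Blanks and biomass normalization won't remove that background. The absolute difference of 20 mg/g survives in principle, but variation in lysis could easily obscure it with three reactors per group.

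I should therefore expect a ratio of roughly 1.1, perhaps up to 1.2, although the true ratio is 2.

To recover the real difference, I'll replace the sonication with a gentler extraction, such as cation-exchange resin in cold buffer. I'll also check leakage by measuring a cytoplasmic marker, such as glucose-6-phosphate dehydrogenase, in the extracts against a fully lysed sample.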